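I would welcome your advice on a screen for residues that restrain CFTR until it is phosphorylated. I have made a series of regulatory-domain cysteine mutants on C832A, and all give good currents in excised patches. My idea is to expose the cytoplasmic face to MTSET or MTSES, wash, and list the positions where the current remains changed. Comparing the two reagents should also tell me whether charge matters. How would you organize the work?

Put C832A itself first on the schedule, because your current rule could list every mutant. MTSET tends to multiply this background's current by two to three, whether or not PKA has acted. A washout-resistant rise of that size does not even establish that your new cysteine was labeled.

Drop the MTSES arm. As little as 50 µM inhibits the background heavily and for good, leaving no dependable reference. Explore negative charge through aspartate or glutamate substitutions, validated separately.

For the parent and then each mutant, record at least three minutes in 1 mM ATP. Apply MTSET to a plateau, starting at 50 µM and checking whether more adds anything. Wash with ATP present, then add 75 nM PKA.

After leak subtraction, report F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA). A position counts only when its F is significantly greater than the parent's. Convincing sites may reach ten- to twentyfold, though that is no cutoff.

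Experience with these background effects is uneven across labs, so let your own parent recordings set the benchmark.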